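Sparse labelling is meant to light up a few neurons so that their branches can be traced. A dilute driver vector switches on a fluorescent one. I read that a dilution suited to hippocampus can leave infected Purkinje cells dark, probably because their switching threshold differs. They need far more driver.

My other reading concerns CX-5461, a drug that raises the stress protein p53 in cancer cells. Without glutamine, the normal dose can fail, suggesting a blocked pathway, yet tenfold more can bring the response back. Nobody knows why. I see a common pattern: conditions that suit one target make another, still capable, look inert.

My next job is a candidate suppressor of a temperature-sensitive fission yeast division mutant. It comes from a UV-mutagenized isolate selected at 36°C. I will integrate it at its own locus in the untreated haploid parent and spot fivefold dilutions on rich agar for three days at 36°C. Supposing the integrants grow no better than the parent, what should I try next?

My isolate corresponds to the hippocampus or the well-fed cells, since it is the one for which the conditions work. It might be getting help from other UV-induced changes. My integrants would have none, so they could recover some function without forming colonies. Moving on to the next candidate might mean abandoning the right one.

I have no dose to multiply, so I must ask less of the cells. In worms, a recreated suppressor that barely works at the screening temperature can work clearly half a degree below it. I can only suspect that in yeast, and must measure the window.

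I will take the parent down from 36°C by half degrees until faint growth appears. Across that range I will spot parent, isolate, two integrants and a reverted isolate on shared plates. A partial suppressor should outgrow the parent near its limit. I will drop the candidate only if that fails and reversion makes no difference.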